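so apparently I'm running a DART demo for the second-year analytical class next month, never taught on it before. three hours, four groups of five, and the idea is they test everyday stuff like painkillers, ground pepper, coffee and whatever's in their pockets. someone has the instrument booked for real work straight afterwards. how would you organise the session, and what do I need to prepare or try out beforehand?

I'd rotate the groups through the instrument and mostly use dilute extracts on glass tips, because bare powders and tablets shed particles that could contaminate it for the next user.

Allow 20 minutes for an introduction, four 25 minute slots, 20 minutes for discussion and 40 for cleaning and overruns. Waiting groups can prepare extracts, predict ions and interpret spectra. Give each student one sample, including a mystery painkiller per group.

Beforehand:

1. Rehearse with helium at about 300 °C in positive mode. Look for paracetamol at m/z 152.071, caffeine at 195.088 and piperine at 286.144.
2. Prepare filtered methanol extracts, starting around 10 µg/mL for drugs. For coffee and pepper, try 10 mg/mL diluted a hundredfold. Adjust until blanks clear within a minute, watching piperine particularly.
3. To show direct analysis, try 20 mg of coffee in a folded filter paper cone, which holds the grounds but lets vapour through. Clamp it shut with the tip on the gas axis and run at 200 °C for 30 seconds. Include it if the blank clears afterwards.
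4. Plan to swab pocket items with a clean glass tip. Banknotes often carry cocaine, so keep this voluntary and explain that traces say nothing about the owner.
5. Ask the next user what they are measuring, drop anything that interferes and agree an acceptable blank.
6. Check the helium, borrow a spare inlet tube, and cover hot surfaces, high voltage and methanol in the risk assessment.

Save your rehearsal spectra in case the instrument misbehaves, and hand over with a blank and a check standard.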